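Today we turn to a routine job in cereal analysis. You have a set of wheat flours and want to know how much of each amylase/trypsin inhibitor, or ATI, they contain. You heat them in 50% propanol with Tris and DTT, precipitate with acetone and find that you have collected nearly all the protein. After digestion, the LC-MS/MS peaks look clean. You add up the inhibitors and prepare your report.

Would a gentle buffer at room temperature have given you more ATI or less? It is natural to say less, but you should expect more.

Think about what your protein yield measures. Most of it is gluten. ATIs are salt-soluble proteins amounting to a few percent of the whole, so even losing half of them would barely move that figure. The harsh route particularly shortchanges the dimeric inhibitors 0.19 and 0.53 and the amylase/subtilisin inhibitor WASI. You might hope to make that up in CM types, but their recovery is broadly similar. Nor will labelled peptides rescue you, since they correct ion suppression and leave these losses untouched.

So weigh out 50 mg of flour and extract it twice, for 30 minutes each at room temperature, with 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8. That choice matters most. Pool the supernatants and vacuum-dry them. Take up the solids in equal parts of 1-propanol and Tris at pH 8.5, and add your labelled peptides. Then reduce, alkylate, dry again and leave with trypsin overnight.

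Next, examine peptide specificity by hand, because wheat databases are redundant and 0.19 and 0.53 are nearly identical. Absolute calibration lets you find 0.19 by taking moles of a 0.53-specific peptide away from moles of shared peptides. Relative work needs specific peptides for both. Nanomoles in the entire extract times kilodaltons, over milligrams of flour, gives milligrams per gram. If protein contents differ, report per total protein too.

Finally, laboratories have had mixed outcomes, and processed foods or barley may behave differently. Test both routes on replicates of your own flours and compare each inhibitor. To trace missing material, analyse the acetone supernatant and extract the residue again. If you must keep propanol to measure gluten alongside, use it throughout and regard your ATI totals as probably low.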